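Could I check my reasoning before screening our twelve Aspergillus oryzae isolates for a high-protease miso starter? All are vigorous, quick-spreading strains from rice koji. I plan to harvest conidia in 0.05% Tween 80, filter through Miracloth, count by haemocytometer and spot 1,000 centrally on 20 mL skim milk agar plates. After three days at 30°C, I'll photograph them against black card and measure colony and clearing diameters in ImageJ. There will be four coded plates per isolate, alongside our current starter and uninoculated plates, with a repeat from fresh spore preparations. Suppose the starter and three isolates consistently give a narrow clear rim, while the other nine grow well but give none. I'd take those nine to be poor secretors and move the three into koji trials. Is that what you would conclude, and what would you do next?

A clear rim appears only when casein digestion runs ahead of the colony edge, so its width reflects both enzyme output and the speed of spreading. Counted conidia and a fixed agar volume make unequal inoculum or plate depth unlikely explanations for the pattern. Tween carryover is small and shared by all isolates, while the uninoculated plates cover spontaneous changes in the milk. Poor viability is also excluded, since the nine grow well.

Their vigorous growth is itself the difficulty. A protease diffuses through agar by roughly a few millimetres in a day, and that distance increases only with the square root of time, whereas hyphae advance steadily at a similar or greater pace. A strong secretor can therefore cover its own clearing, which would be hidden beneath dense mycelium in a photograph against black card. The starter shows that the medium works, but its narrow rim also shows how little margin there is. Slightly faster spreading could erase that rim with no fall in secretion, and fresh spore preparations would reproduce the same misleading result.

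Looking through the plate from beneath, or restricting growth with Triton X-100, could reveal hidden digestion. However, clearing under a colony is hard to rank, and a growth restrictor may affect strains unequally. Protease production on milk agar may also differ from that on steamed grain. With only twelve isolates, there is little to gain from eliminating most of them on an indirect test.

The nine should be regarded as unclassified, because there is a substantial risk that the rims favour slower spreaders over better secretors. That ambiguity is close to certain, although it does not establish that any of the nine is superior. The one change is to take all twelve and the starter into small, matched rice koji cultures, choosing strains for full trials by extract protease activity per gram of dry koji, measured on casein at about pH 6.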